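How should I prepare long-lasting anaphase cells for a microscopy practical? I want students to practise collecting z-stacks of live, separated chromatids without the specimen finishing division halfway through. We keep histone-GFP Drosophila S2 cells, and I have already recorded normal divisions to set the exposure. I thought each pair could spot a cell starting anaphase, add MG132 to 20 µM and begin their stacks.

Adding MG132 at separation works in human U2OS and RPE1 cells, but S2 cells will finish mitosis before it acts. Instead, mark many metaphase cells about an hour before students need them. Take a baseline image, add 20 µM MG132, leave it in and revisit each position every five minutes. Give students the cells that enter anaphase about 30–60 minutes after dosing and stay condensed. Earlier ones generally exit, while the remainder tend to stick in metaphase. Rehearse first, since this window rests on few cells and the yield is unknown.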